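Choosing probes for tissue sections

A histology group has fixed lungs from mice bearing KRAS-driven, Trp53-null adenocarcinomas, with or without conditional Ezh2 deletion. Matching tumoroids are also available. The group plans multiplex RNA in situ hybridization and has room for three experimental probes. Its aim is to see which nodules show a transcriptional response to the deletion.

Most people would first order probes for the Hox genes most strongly induced in an adherent knockout line. Those probes will probably leave tumor cells blank in both genotypes. Hox induction in this cancer model belongs to monolayer culture. In null tumoroids, residual H3K27me3 persists at Hox and other developmental promoters, and tumors show the same Hox silence.

Give the first channel to Foxp2, a lung lineage gene that loses the mark. Give the second to another gene that rises in null tumoroids and sorted tumor cells and whose H3K27me3 falls at least twofold. A Hox probe can occupy the third as an expected negative, with a pellet of null monolayer cells to show that it works.

Classify nodules independently by staining adjacent sections for EZH2 and H3K27me3. Then compare spots per tumor cell between genotypes, scoring background-level signal as no expression and calculating no ratio from it. Support for this pattern is limited to the lung model, so pilot the probes before moving to another organ.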